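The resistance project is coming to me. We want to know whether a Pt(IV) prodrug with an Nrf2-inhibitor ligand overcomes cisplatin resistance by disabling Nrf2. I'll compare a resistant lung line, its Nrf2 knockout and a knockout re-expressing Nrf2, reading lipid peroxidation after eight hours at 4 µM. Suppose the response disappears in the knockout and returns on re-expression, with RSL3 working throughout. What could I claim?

An off-target edit is the standard objection, and the rescue would answer it.

But I'm manipulating a gene with two possible connections to this drug: it encodes the target, and it helps create the conditions that release the active ingredients. Deleting such a gene can break both connections, and restoring it repairs both. Even perfect genetics can't tell me which mattered.

The prodrug must be reduced, and Nrf2 supports cystine import through SLC7A11. The knockout might therefore liberate less platinum and less ligand, with re-expression bringing both back. I'd announce that Nrf2 inhibition defeats resistance, when the prodrug might merely be a better way of getting platinum into these cells. Other groups' results are mixed, which makes this something to measure.

On those data alone, I could say that the response is absent in the knockout and restored by Nrf2, but not why. Headroom with RSL3 wouldn't change that, and neither would an elevated knockout baseline. Low glutathione wouldn't prove poor activation, and normal glutathione wouldn't clear it, because live cells can rely on protein cysteines to reduce Pt(IV).

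I'll add matched free cisplatin, which bypasses activation, with and without free ligand, plus ligand alone. In all three lines I'll measure total platinum, and intact prodrug and released ligand by LC-MS, at four, eight and 24 hours. Lower release at equal uptake would indicate impaired activation. If both are comparable, I can argue that the peroxidation depends on the target.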